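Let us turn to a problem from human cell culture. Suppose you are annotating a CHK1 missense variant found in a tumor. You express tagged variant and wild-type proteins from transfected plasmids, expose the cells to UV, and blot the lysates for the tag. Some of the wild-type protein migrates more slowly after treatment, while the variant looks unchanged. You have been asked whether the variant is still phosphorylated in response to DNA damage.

A quick "no" could label a responsive protein as unresponsive. You see a shift only when enough molecules move to form a separate band. When a protein is overproduced, the modified share may be small, and a mutation can shrink it further. The wild-type lane tells you nothing about whether you could see that weaker response.

So we concentrate the protein and ask about the phosphate directly. These amounts come from fission yeast, where the evidence is thin and the sensitivity gain unmeasured. In human cells, treat them as starting points and check detection with dilutions of your wild-type sample.

First, prepare untreated and irradiated cells carrying the variant, wild type, S345A or empty vector. Choose a dose and recovery time that give a strong wild-type response.

Second, lyse them cold in 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors. Spin out the debris gently.

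Third comes the enrichment. Rotate 10 mg of protein in 500 µL for an hour at 4°C with enough mouse anti-tag antibody to deplete the tagged protein. Give it another hour with 50 µL of protein A beads.

Fourth, wash three times in lysis buffer, boil for five minutes in 120 µL of 2× Laemmli buffer, and run two 55 µL portions on 8% gels. One blot gets an antibody validated for human CHK1 phospho-S345. The other gets rabbit anti-tag, to show recovery.

Now read them together. Any reproducible induced phospho-band means yes. Its absence means "no detectable S345 phosphorylation" only if recovery is comparable to wild type, wild type responds and the negative controls are blank. Other sites remain unknown.

Finally, compare your call with checkpoint function in cells depleted of their own CHK1. If a negative variant works, suspect your sensitivity.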